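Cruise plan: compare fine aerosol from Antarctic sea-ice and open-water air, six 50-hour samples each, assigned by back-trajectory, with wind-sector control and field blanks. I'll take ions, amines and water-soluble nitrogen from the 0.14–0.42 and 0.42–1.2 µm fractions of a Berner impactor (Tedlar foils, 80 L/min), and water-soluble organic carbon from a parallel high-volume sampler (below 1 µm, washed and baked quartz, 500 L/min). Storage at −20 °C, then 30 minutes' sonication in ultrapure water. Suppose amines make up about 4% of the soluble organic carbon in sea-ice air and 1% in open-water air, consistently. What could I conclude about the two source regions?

I could conclude that soluble organic aerosol in sea-ice air is about four times richer in amines, consistent with the sea-ice region being a stronger source of amines relative to other soluble organics.

The percentage combines two samplers, so could their differences create the contrast? Quartz can adsorb organic vapors, the flows may give different evaporative losses, and 0.14–1.2 µm is not quite the same range as below 1 µm. These could shift the percentages, perhaps by tens of percent of their values as a rough estimate. But both air types go through the same pair of samplers, so a steady bias cancels. To explain the result, the bias would have to change about fourfold with air origin, consistently across six samples each. That is implausible when both samplers capture the accumulation mode, which holds most submicron mass.

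I'll report 4% and 1% as approximate shares and treat the enrichment as real, with concentrations per cubic meter alongside to show how much comes from more amine and how much from less other carbon.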